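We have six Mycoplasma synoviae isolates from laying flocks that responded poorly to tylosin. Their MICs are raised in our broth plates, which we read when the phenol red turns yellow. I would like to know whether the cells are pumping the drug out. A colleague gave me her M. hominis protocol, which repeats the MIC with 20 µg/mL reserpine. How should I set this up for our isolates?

Find out how much reserpine your isolates tolerate before adopting her dose. In M. hyopneumoniae, 20 µg/mL inhibits growth by itself. Slower cultures make acid later, so wells stay red and the MIC can appear to fall without any pump being blocked. That species can grow normally at 5 µg/mL and still show large MIC shifts, but the evidence is narrow and may not carry over to M. synoviae.

1. Grow each isolate without tylosin in 0, 5, 10 and 20 µg/mL reserpine, keeping DMSO equal.
2. Take the highest dose that yellows at the same time as the solvent control. Any lag disqualifies a dose. Go lower if 5 lags.
3. Confirm that daily colony counts on drug-free agar match with and without that dose for four days, including a susceptible strain.
4. Run paired tylosin MICs, giving every isolate reserpine-only and solvent-only wells.

Divide the MIC without reserpine by the MIC with it. A repeatable ratio of four or more supports efflux. A smaller one leaves the question open, since pumps may be only partly blocked.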